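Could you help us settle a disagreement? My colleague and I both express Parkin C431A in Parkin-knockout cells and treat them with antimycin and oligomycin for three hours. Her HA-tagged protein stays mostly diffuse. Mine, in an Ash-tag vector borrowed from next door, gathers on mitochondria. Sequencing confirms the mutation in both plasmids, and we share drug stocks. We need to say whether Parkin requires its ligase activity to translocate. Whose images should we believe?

Images like these arise when one tag self-associates and the other does not. Inactive Parkin cannot lay down extra ubiquitin for PINK1 to phosphorylate, so docking sites remain scarce and the HA fusion barely accumulates. Ash forms oligomers, so one docking event probably delivers several molecules, perhaps with a tighter grip. Even dimeric GST is enough.

Base your conclusion about catalysis on the HA construct, and confirm the explanation as follows.

1. Transfect wild type and C431A in both vectors side by side. Only the mutant should depend strongly on the tag.
2. Introduce A320R into Ash-C431A. Losing phospho-ubiquitin binding should abolish its recruitment.
3. Include vehicle wells, and count translocation in over 100 cells per condition in three experiments.

Evidence for this rescue is limited to overexpression in one cell line, so do not infer normal kinetics or mitophagy from your images.

Your construct has another use. Coexpressed with an E2 fused to tetrameric Azami-Green, it can hold an otherwise transient partner in foci that you can image.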